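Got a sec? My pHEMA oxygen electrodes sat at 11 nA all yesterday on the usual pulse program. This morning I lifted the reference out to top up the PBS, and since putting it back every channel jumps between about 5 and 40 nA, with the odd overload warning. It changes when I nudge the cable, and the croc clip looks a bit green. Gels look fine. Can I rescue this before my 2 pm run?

Very likely, yes. This looks like a bad reference connection at that green clip. When contact drops out, the potentiostat loses control of the potential and all the channels jump together.

Switch the cell off first. Replace the clip, or sand it and the reference pin to bright metal, then wipe clean and dry. Reconnect firmly and tape the cable down clear of the PBS. While you're there, check that the reference tip is submerged, has enough filling solution and has no trapped bubble, which a gentle flick should clear. Make sure the counter lead wasn't knocked loose too.

Run a few pulses and nudge the cable. If it still jumps when touched, swap the lead, since the wire may be broken inside. If it's erratic regardless, try a spare reference. Should neither help, a dummy cell will tell you whether the fault is in the instrument and leads or in the dish.

Once it's quiet, run the usual program for 30 to 60 minutes, because the potential swings may have temporarily changed the platinum surface. A steady reading near 11 nA and a quick calibration check mean you're ready for 2 pm. If it settles elsewhere, redo the air and zero calibration, and leave out any channel still drifting. For future top-ups, switch the cell off before lifting the reference.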